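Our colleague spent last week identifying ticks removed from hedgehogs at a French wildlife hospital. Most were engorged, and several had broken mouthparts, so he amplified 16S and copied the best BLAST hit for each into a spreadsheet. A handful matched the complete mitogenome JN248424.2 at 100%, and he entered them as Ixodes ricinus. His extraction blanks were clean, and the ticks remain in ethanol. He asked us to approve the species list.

This list could report the major Lyme vector for ticks that belong to another species. Although JN248424.2 is labelled *I. ricinus*, its 16S region matches *I. acuminatus*. Neither clean blanks nor a stricter identity threshold can expose that problem.

Before we approve the list, he should compare those reads with several independently identified *I. ricinus* vouchers. If the reads are distant from all of them, the lone perfect hit is suspect.

He should also confirm that every plausible hedgehog tick has 16S references, including *I. hexagonus* and *I. acuminatus*, since an absent species cannot appear among the hits. Sequencing identified vouchers will fill any gaps. He should then trim everything to his amplicon, align it, build a maximum-likelihood tree with bootstrap support and withhold references that fall outside their named species until they are verified.

The revised names need support from COI and whatever morphology survives. His COI search should include *I. redikorzevi*, a proposed synonym of *I. acuminatus*. Wherever the evidence conflicts, he should keep the tick and mark its name as provisional.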